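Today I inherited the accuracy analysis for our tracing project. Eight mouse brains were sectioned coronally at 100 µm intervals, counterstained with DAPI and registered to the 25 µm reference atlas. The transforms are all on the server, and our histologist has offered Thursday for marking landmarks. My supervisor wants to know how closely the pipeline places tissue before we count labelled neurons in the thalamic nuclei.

What would Thursday's marks actually tell me? Their distance from the atlas landmarks after registration, the target registration error (TRE), would be nonzero even with a perfect pipeline, because she can pick the wrong spot or section. Her contribution might be several times the pipeline's, and she could repeat it faithfully on a second attempt. So I need a stack with a known mapping that both of them can work on.

Before Thursday, I'll ask her for roughly 20 landmarks spread across the atlas. I'll reslice the volume at an oblique angle like ours, at 100 µm spacing, and remove partial end slices. Next come random rotations and shifts (up to 2.5° and 10 pixels, then tuned to our material), nonrigid warps borrowed from the server, and altered contrast. Saving every transform gives me the true section-to-atlas mapping G. Running the untouched pipeline, angle and plane search included, gives me T.

For each landmark a, I'll find its true position s on the nearest section and verify that G brings it back within 50 µm, half our spacing.

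On Thursday she marks the unregistered simulation and several real brains, selecting sections unaided, with transforms and results hidden. From her marks h, I get |G(h) − a| for her error and |T(h) − a| for combined TRE. The pipeline's error is |T(s) − G(s)|. Each is a 3D voxel distance, multiplied by 25 µm.

My figure will show these three distributions beside every marked brain's TRE, captioned as annotator and algorithm error combined. If the real brains match her simulated error, we probably can't measure more finely. If they're far worse, I'll examine overlays for misalignment or ambiguous structures. I won't subtract, as the result would be noisy and the conditions don't match.

For the thalamic counts, the pipeline's simulated error is optimistic. Real brains differ from the atlas, tear, and deform in ways it can't model.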